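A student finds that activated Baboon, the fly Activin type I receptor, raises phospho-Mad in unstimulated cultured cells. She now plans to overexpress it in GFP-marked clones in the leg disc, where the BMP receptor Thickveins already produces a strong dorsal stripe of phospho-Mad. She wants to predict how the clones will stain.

**Must the clones be brighter than their neighbors?**

No. Clones within the stripe may be dimmer, probably because excess Baboon occupies Punt, the type II receptor that Thickveins also needs.

**Why can't the culture result settle this?**

Unstimulated cells have little signal to lose. Predict Baboon's direct output and the surviving Thickveins signal separately, then add them.

**How should she investigate dim clones?**

She should co-express Punt and include Punt-only clones. Recovery supports competition for Punt without proving it, since extra Punt might also strengthen Baboon's own output.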